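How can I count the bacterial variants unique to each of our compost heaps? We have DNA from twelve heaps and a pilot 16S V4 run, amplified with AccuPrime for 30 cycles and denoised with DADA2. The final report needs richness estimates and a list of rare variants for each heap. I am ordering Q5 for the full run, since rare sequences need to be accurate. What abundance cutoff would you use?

Best answer: Settle the enzyme before the cutoff, because that switch could inflate both results. Q5's fidelity concerns wrong bases. It does not predict chimeras, which form when unfinished strands prime on related templates. You might halve your base errors and get several times as many chimeras. Denoising removes about nine tenths of base errors anyway, while many chimeras slip past callers and look just like rare variants unique to a heap.

Amplify a mock community and a few compost extracts with both enzymes, at 30 cycles and fewer. Build every two-parent chimera from the mock's known sequences, then flag reads at least three bases closer to a chimera than to any reference. Your chimera percentage is 100 × flagged reads / total reads. Calculate base errors on the rest, before and after denoising, and see which flagged reads survive your usual caller. Those survivors show how abundant a false variant can be.

Choose on chimeras, denoised errors and yield, with the fewest workable cycles. Evidence for brand rankings is narrow, so let your own mock decide.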